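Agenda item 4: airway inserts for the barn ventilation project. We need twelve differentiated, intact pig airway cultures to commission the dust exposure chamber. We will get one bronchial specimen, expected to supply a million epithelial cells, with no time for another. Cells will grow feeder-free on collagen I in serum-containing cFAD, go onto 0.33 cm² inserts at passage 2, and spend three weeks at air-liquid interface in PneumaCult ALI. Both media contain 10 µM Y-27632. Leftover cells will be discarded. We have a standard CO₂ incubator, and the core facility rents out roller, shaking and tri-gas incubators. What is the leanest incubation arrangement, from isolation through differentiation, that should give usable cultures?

We start with about a million cells, and our twelve inserts total roughly 4 cm². Seeding generously at 100,000 per insert takes 1.2 million. Even if only a tenth of the isolate attaches and we lose a fifth at each of two harvests, we need just four or five doublings. That is a modest demand for basal cells on collagen with Y-27632.

During expansion, the argument for tri-gas is that lower oxygen may reduce stress and delay senescence without feeders. With only one specimen, that is tempting insurance. But its value would lie mainly in prolonged growth or banking, and we stop at passage 2 and discard the surplus. Rollers would provide surface area we don't need, while shaking does nothing useful for cells attaching under shallow medium.

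At each transfer we also carry along any fibroblasts, which serum encourages and a cell count won't distinguish. They could leave gaps in the epithelial barrier, so that is a risk worth handling at passage, when they detach ahead of the epithelial islands. No rented incubator would remove it.

Once on the membranes, the cells have to close the surface before we take away the apical medium, or leakage will keep them submerged. After airlift, oxygen reaches them directly, and ordinary incubator air suits ciliation, whereas low oxygen tends to work against it. Continued Y-27632 might shift the proportions of cell types, but we need intact, differentiated sheets to commission a chamber, and exact proportions don't justify changing the medium.

We will use our standard humidified incubator, static, at 37 °C and 5% CO₂ in air, from isolation through all three weeks of differentiation, and rent nothing. We should remove any visible fibroblasts by brief differential trypsinization at passage, and airlift only fully confluent inserts. Twelve usable cultures are likely, although a single specimen can't guarantee them.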